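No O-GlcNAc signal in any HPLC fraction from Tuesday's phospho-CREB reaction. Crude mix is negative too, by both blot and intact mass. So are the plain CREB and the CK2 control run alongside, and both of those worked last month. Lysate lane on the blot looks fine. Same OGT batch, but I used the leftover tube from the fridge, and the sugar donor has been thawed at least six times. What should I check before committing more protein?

My bet is that the OGT died in the fridge, since it keeps poorly at 4°C. Degraded UDP-GlcNAc comes second: six thaws alone are usually survivable, but any UDP formed inhibits OGT strongly. A buffer error is third. The failed controls mean you needn't blame CREB phosphorylation, and the mass result and lysate lane clear the detection.

Run four small CK2 reactions in fresh buffer, crossing fridge OGT and an untouched −80°C aliquot with old and fresh donor. Use last month's conditions, or about 0.5 µM OGT and 1 mM donor at pH 7.5 with 1 mM fresh DTT for two hours at 37°C.

- If only the frozen enzyme works, discard the fridge tube.
- If only fresh donor works, replace the old stock.
- If only the fresh pair works, replace both.
- If all four work, suspect Tuesday's setup, such as an omitted component or excess salt.
- If none works, try desalted CK2 and another OGT preparation.

Once CK2 works, test a few micrograms of phospho-CREB beside plain CREB, and make single-use aliquots of enzyme and donor. Keep Tuesday's CREB fractions, since intact protein can probably be buffer exchanged and reacted again. Skip the usual trick of adding alkaline phosphatase to destroy UDP, because it would also dephosphorylate your CREB.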